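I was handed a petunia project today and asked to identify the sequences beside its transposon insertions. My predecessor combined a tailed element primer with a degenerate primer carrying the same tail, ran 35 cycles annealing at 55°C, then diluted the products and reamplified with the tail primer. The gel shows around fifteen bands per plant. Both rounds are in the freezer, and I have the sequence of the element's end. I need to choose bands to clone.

The usual first move is nested PCR before trusting any band. Is there a reason to skip it here?

Nesting can be wasted effort when stringent linear amplification is followed by just one to three permissive cycles. Under those conditions, products needing two inefficient degenerate priming events seem to get little chance to form, while junctions need only one. Counting possible binding sites then exaggerates the background.

These reactions, though, annealed at 55°C for all 35 cycles. There was no separate linear enrichment, and the degenerate primer could bind throughout. Products with that primer at both ends had ample time to form and multiply, and they can make perfectly sharp bands. Ordinary caution is right, so I will nest.

I will dilute the first-round products and amplify with the tail primer and an untailed element primer closer to the element's end, alongside a tail-only control. I will clone bands that depend on the inner primer and show the predicted size shift. A clone counts as a junction only if it reads through the remaining element sequence into flanking DNA.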